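An anatomist naturally assumes that the distance between her landmarks, after a brain section is aligned to an atlas, measures the alignment error. It also contains her own error in marking them, which can be the larger share and which repetition need not expose.

A biochemist similarly takes the protein in a fat cell lysate to be cellular, although much may be albumin left from the isolation. Each assigns a combined quantity to one source, and so overestimates that source.

**Worked case**

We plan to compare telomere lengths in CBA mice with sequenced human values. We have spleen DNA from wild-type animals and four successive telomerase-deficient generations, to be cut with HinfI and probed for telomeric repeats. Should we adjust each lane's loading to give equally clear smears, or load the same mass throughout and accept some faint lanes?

Either way, smear position reports a combined length, and all of it would be credited to the telomere. Subtelomeric DNA enters that length as marking error enters the distance, or albumin the protein. In C57BL/6 mice it adds roughly 10 kb to HinfI fragments, so tracts much shorter than human ones can appear to equal them. CBA mice may be similar, but need their own calibration.

Choose equal loading, because lane intensity then tracks repeat content alone. This extra cannot be left out like albumin, but unlike marking error it can be subtracted. Quantify the digests fluorometrically, run them on one gel, and fit mean fragment length against total signal. Provided that the relation is linear, deduct the zero-signal intercept from each mean and report the result with its uncertainty.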